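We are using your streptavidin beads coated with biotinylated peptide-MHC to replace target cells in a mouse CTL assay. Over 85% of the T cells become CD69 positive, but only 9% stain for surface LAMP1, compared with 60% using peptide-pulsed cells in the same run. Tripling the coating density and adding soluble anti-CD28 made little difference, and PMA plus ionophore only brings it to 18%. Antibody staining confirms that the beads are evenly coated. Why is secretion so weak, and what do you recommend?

The likeliest cause is that the beads provide antigen without adhesion. TCR signalling alone induces CD69, but efficient granule release also depends on LFA-1 binding ICAM-1, which your target cells probably supply. That would explain why more peptide-MHC and anti-CD28 did little, and why PMA plus ionophore, which bypasses TCR signalling but supplies no adhesive contact, was also weak. This dependence may not hold in every system, so check it in your cells as described below.

We recommend co-coating with biotinylated mouse ICAM-1, since both ligands need to be on the same bead. Start with peptide-MHC to ICAM-1 molar ratios of 1:1, 1:3 and 1:10, holding peptide-MHC constant and filling spare sites with an irrelevant biotinylated protein. Premix the proteins before adding beads, since whichever goes on first can saturate the streptavidin. Use one to three beads per T cell in round-bottom wells, spin at 100 g for a minute, and incubate for two hours at 37°C. Keep calcium and magnesium in the medium and avoid EDTA carryover. Have the fluorescent LAMP1 antibody present throughout, because exposed LAMP1 is quickly internalised.

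To test this in one run, compare peptide-MHC beads, ICAM-1 beads and beads carrying both, alongside pulsed targets with and without blocking anti-CD11a (M17/4, 10 µg/mL). Rescue by the combined beads, together with a drop on blocking the target response, would confirm the explanation. Include irrelevant peptide-MHC plus ICAM-1 to check specificity.

If ICAM-1 helps only partly, consider geometry next. Beads of 1 to 3 µm offer little room for a synapse, so try 5 to 6 µm or larger. Also check that your scatter and singlet gates retain bead-bound T cells, since excluding them can discard the best responders.

As a fallback, immobilise peptide-MHC and ICAM-1 on a plate, starting with about 2 µg/mL of each, which gives the cells a broad surface to spread on. If you need maximal secretion more than a defined surface, keep pulsed cells as your stimulus.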